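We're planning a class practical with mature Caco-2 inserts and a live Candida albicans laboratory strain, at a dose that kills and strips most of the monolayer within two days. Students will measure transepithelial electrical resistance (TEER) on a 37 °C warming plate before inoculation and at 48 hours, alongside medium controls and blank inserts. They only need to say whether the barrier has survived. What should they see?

Best answer: People usually worry about readings drifting as plates cool, but your warming plate covers that.

What made me pause was the comparison of an organism with no organism, since just having material in the way can shift a measurement. For roughly six hours, live yeast raise Caco-2 TEER whether or not they are harmful, possibly by building up on the surface. That can disguise opening junctions, so early questions call for a tracer.

Your wells may well go through that rise. To mislead anyone, though, it must be read as tightening or must hide the damage being sought. Your students will look long afterwards, when current can flow freely through large gaps in the epithelium, and an upward bias cannot manufacture a collapse.

Run it as written. Subtract the blank and express each final reading as a percentage of its starting value. Expect controls to stay high and inoculated wells to fall steeply, which students can report as barrier loss.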